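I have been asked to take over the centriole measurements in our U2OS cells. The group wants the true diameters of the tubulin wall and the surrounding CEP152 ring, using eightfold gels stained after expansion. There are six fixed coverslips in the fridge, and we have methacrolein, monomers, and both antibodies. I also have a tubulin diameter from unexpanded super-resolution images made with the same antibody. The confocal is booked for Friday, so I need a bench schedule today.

My instinct is to leave the coverslips anchoring over lunch, but that would spoil the measurement. Prolonged methacrolein keeps centrioles from swelling with the gel, probably by overfixing them. I would lose around 15% of the diameter by 20 minutes and a third by three hours. This is the step that needs a timer.

1. With PBS already at hand, I will apply 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes. Going much shorter also reduces diameter. I will keep this separate from gelation, since combining them can break up the tubulin signal.
2. I will remove it at once and give three 5-minute PBS washes.
3. I will polymerize for 1 hour at 37 °C in PBS with 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
4. I will denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl, and 50 mM Tris, pH 6.8.
5. I will wash, expand, stain, re-expand, and measure the gel. Tubulin rings should be roughly 1,600 nm across.

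A well-swollen gel cannot tell me whether the centrioles kept up. I will therefore measure about 20 end-on, all at the same level, and calculate local expansion as mean expanded diameter divided by our unexpanded diameter. That should equal the gel factor. I also want continuous tubulin staining and a preserved CEP152-to-tubulin diameter ratio, for which I need a native reference.

The evidence for the timing is thin, and our fixative or acrylate batch could shift it, so I will save four coverslips. If the factors disagree, those get 3, 7, 10, and 20 minutes of anchoring before I alter denaturation. I will keep whichever condition matches the gel, even if another gives bigger rings.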